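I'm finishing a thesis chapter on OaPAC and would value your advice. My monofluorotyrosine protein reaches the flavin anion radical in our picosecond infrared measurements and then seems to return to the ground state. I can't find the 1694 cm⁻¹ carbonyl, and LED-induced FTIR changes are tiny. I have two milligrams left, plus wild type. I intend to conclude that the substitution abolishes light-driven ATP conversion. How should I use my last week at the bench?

A signaling state that lasts seconds can become well populated under steady light even when each flash makes too little to see. Your FTIR cannot close that gap, since any enzyme resting in an active conformation is subtracted with the dark background. Your protein could still be about as efficient as wild type, so reserve most of it for kinetics.

On Monday, collect visible spectra with the LED off and then continuously on. Take even a slight flavin red shift seriously, but continue either way.

From Tuesday to Thursday, run ATP series on both proteins in darkness and constant light, following pyrophosphate through an NADH-coupled assay at 340 nm. Fit v = kcat[E][S]/(KM + [S]). Compare each parameter and kcat/KM, because reduced turnover can be offset by reduced KM. Inspect the raw dark rates too, as a high one suggests a pre-activated population.

On Friday, cross-check with quenched reactions, supplying the coupling mixture afterward.

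Precedent is sparse and the mechanisms are unproven, so write your conclusion once you have the rates.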